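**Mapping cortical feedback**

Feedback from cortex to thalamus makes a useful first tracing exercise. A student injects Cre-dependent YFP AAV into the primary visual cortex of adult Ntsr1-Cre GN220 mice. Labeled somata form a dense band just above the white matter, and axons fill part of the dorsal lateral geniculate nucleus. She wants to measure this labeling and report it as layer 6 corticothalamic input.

Her interpretation is sound. A driver line's standard description becomes doubtful when the line is used outside the areas in which it was characterized. In medial prefrontal cortex, for example, Ntsr1-Cre may label sparse layer 5a cells that project to nucleus accumbens, or mainly layer 6 cells that project to thalamus. Findings there differ among laboratories, and anyone working there should check the founder line, the layers and both targets.

This injection, however, is in primary visual cortex, where GN220 is a well-established driver for layer 6 corticothalamic neurons. The deep somata and geniculate axons are just what it should produce. She has no reason to add an accumbens analysis or to change lines.

She proceeds in the ordinary way. She immunostains YFP so that fine fibers are visible, outlines the thalamic nuclei of interest, and collects confocal stacks with consistent settings. For each stack, she divides traced axon length by imaged volume. She then compares nuclei as ratios within each mouse and reports the result as layer 6 feedback.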